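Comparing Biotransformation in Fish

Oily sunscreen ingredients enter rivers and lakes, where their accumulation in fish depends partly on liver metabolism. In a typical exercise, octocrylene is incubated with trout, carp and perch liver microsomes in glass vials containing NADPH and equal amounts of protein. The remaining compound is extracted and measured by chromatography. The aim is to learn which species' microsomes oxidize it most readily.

The customary economy is to run one species without NADPH and subtract that background throughout. However, preparations can differ in non-metabolic loss by tens of percentage points, despite identical glassware and protein content. A trout control could make inactive carp microsomes look highly active. The evidence is narrow and comes from mammalian material, so measure recovery for each fish.

Give every preparation replicate vials with and without NADPH, and include a microsome-free blank. Sample from time zero, check against the dose added, avoid plastic and extract consistently. Within each species, percent NADPH-dependent depletion equals 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference inside the scatter remains unresolved.

Where background or scatter rivals depletion, quantify products against authentic standards, allowing for substrate impurities. Summed background-corrected product moles divided by starting parent moles give a lower bound on conversion. Compare rates during linear product formation, and report substantial unaccounted loss.

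A species lacking both its own control and product measurements receives only a recovery figure. Its fraction metabolized is undetermined and should not be estimated.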